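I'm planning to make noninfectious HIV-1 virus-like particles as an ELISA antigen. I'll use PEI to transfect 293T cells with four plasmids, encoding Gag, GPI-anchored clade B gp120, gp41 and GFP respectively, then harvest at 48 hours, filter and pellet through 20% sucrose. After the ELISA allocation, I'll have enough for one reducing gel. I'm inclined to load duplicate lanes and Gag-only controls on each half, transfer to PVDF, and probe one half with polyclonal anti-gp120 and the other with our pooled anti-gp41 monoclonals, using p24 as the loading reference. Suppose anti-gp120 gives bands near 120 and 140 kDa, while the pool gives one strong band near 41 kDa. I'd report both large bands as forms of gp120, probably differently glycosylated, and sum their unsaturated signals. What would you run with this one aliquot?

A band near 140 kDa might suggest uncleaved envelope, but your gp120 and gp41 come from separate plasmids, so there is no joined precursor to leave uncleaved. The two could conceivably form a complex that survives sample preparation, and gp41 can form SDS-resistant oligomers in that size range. A blank in that region of the anti-gp41 half would be thin evidence against either, since nothing on the blot shows that the pool can detect larger forms. It is more useful to ask what these constructs can make that would both survive sample preparation and bind anti-gp120. Oligomers of gp41 lack the right epitopes, and two separately translated proteins should part on reduction and denaturation. Only a continuous chain would reliably stay together, and none of your plasmids encodes one.

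The remaining candidates are gp120 itself and a cross-reacting cell or serum protein, which your Gag-only lanes should expose. Glycans make up roughly half of gp120's mass, so uneven processing could plausibly account for a 20 kDa gap, although this blot will not prove the cause.

Use the aliquot for the gel you planned. If the control lanes are clear at both positions, count both bands as gp120, sum their unsaturated signals against p24, and keep your word "probably" for the glycosylation.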